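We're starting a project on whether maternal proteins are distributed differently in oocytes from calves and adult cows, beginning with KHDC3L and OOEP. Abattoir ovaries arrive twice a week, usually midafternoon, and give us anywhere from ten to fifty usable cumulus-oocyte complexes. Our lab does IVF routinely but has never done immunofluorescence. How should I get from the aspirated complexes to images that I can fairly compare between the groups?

I'd fix and stain on each collection day, with calves and cows side by side. Both proteins associate with cytoplasmic lattices, and in PFA-fixed mouse oocytes, overnight storage or staining can give lattice proteins a false cortical rim, probably because they are incompletely fixed. This varies between labs and may not hold in cattle, so test it as described below. Start with GV oocytes, and practise on spare adult ones to titrate antibodies whose immunogens closely match the bovine proteins.

1. Use the same follicle sizes and grading for both groups. Denude completely by vortexing.
2. Fix in 4% PFA for 30 minutes at room temperature. Wash in PBS with 0.1% PVA.
3. Permeabilize in 0.5% Triton X-100 for 30 minutes, then block in 3% BSA for an hour.
4. Incubate in primary for an hour at room temperature, starting around 1:100. Include no-primary controls. If it's late, wash and refrigerate overnight after this step, on the same schedule every run.
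5. Wash three times for ten minutes, add secondary at 1:500 with DAPI for an hour, and wash again. Far-red dyes reduce autofluorescence problems.
6. Mount in antifade with spacers, and take equatorial confocal sections at identical, unsaturated settings.

Measure the cortex-to-interior ratio blind, recording diameter because calf oocytes tend to be smaller. Aim for ten to fifteen per group from at least three collections, treating collections as replicates.

Compare that ratio in spare oocytes stained promptly or after storage. If it's unchanged, you can bank fixed oocytes in the fridge, matching storage times and aiming for under two weeks.

Poor antibody penetration also produces a rim, so check the pattern in a few sectioned oocytes. Keep PVA or BSA in every wash, since sticking loses oocytes quickly.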